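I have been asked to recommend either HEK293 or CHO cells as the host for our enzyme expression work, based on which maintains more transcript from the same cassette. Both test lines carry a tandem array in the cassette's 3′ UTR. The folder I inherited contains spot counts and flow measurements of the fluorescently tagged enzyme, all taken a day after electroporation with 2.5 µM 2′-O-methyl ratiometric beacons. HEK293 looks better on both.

My recommendation has to hold for cells that never receive beacons. Giving both hosts the same dose looks fair, but these probes can boost their target's mRNA and protein in one line and leave another untouched. A dose of 2.5 µM is high enough to do that, so the ranking itself could be wrong. The protein data offer no reassurance, since they also came from loaded cells. Too few lines have been examined for me to predict how ours respond, so I need a working dose for each.

First, I will electroporate each host across roughly 0.05-5 µM, fix at 5 hours, and stain the coding region by single-molecule FISH.

Next, I will call spots in three dimensions in each channel independently and pair them. I need pairs divided by FISH spots as well as pairs divided by beacon spots, because the latter can look good while most transcripts go unseen. Two-color FISH on this transcript will show the attainable agreement, probably around three quarters. I will mark where each host stops improving.

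Then comes the check that matters most. I will measure mRNA by quantitative RT-PCR and protein by flow cytometry across the doses, relative to the same host electroporated with no probe. I will sample at 24 hours and at my intended readout of 3 hours. Good spot pairing cannot answer this question, because any additional RNA appears in both channels.

For each host, I will adopt the smallest plateau dose that moves neither measurement. I expect something near 0.4-0.8 µM, although the two may differ.

Finally, I will recount at 3 hours, inside the useful window of 30 minutes to 5 hours. The old day-after images may also have missed about half the RNA. I will recommend a host from the new counts, and confirm that the probe-free mRNA measurements support the same ranking.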